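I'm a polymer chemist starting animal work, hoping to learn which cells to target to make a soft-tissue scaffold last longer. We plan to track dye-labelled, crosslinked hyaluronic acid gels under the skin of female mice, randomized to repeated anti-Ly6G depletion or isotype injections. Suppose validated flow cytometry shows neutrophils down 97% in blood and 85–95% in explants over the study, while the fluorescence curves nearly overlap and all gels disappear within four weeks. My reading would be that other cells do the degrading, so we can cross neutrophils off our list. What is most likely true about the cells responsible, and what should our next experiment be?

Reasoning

Overlapping curves show that removing most neutrophils did not slow gel loss. Excluding them altogether requires the further assumption that degradation tracks their number.

Failed depletion or masking of Ly6G is unlikely given validated cytometry, including at the implant. Bleaching cannot explain gels that physically disappear. Spontaneous hydrolysis depends on the crosslinker, but for a stable network, enzymes and oxidants from host cells are the likelier cause.

The explant figures matter most, because 5 to 15% of the usual neutrophils still reach the material. That can be a considerable population, continually replaced over weeks. Neutrophil oxidants cleave hyaluronan, and scissions accumulate until the network dissolves. If access to the polymer limits the rate, a small population could do nearly as much damage as a large one. Monocytes and macrophages can also degrade hyaluronan and may compensate. Either situation would yield overlapping curves even if neutrophils normally did much of the work. Depleting macrophages alone next could therefore produce an equally ambiguous negative.

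The responsible cells are most likely innate myeloid cells with spare and overlapping capacity, quite possibly including neutrophils. Their individual shares are uncertain, but it is fairly clear that neutrophils cannot yet be crossed off. A more informative design would first stall degradation and then restore it.

The next experiment should compare the same gel in normal mice and a host with broad, lasting immune dysfunction, such as NSG mice. These retain neutrophils and macrophages but have impaired innate responses as well as no mature lymphocytes, so persistence alone would not identify a cell. If gels persist, repeated local transfer of purified neutrophils or monocytes from immunocompetent donors can test which restores breakdown. Include gels in cell-free buffer to measure chemical loss, and confirm the fluorescence result by measuring the gel remaining at explant.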